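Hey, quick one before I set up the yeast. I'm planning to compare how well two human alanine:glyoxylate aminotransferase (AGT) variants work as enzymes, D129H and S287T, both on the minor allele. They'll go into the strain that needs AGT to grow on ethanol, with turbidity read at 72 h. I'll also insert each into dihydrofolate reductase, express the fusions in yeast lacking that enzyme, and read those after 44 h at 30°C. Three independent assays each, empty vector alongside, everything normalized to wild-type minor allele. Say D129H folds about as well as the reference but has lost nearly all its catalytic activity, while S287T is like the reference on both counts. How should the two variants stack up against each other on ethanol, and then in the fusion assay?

I'll start with what the turbidity responds to. On ethanol, this strain needs AGT to make glycine from glyoxylate, so growth requires protein that is both folded and catalytically active. In the fusion, growth depends on dihydrofolate reductase activity, which falls when the inserted AGT misfolds or is degraded. The insert doesn't have to turn over any substrate of its own.

Could yeast hide a trafficking defect? Minor-allele variants can be misrouted from peroxisomes to mitochondria in human cells, and yeast growth wouldn't reliably reveal that. It would matter if I were calling S287T clinically harmless. But you're comparing the variants as enzymes, and mammalian targeting can't restore catalysis to D129H or change the ranking here.

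I also wonder whether the little activity left in D129H could give substantial growth by 72 h, since a well-expressed enzyme can exceed the cell's needs and slow cultures can catch up. To erase the difference, though, a nearly dead enzyme would have to supply about as much glycine as the cells can use, starting from the already less stable minor allele. Slight growth seems much likelier. If there were no activity at all, I'd see the empty-vector level, which also captures any growth on carried-over glycine. Likewise, a fusion that failed to fold would fall toward its own empty-vector control.

So on ethanol, I expect S287T to grow well, at roughly 1 relative to the minor-allele reference, and D129H to sit far below it, at or a little above empty vector. In the fusion assay at 44 h, I expect both to be near 1, with little difference between them. Together, those results would mark D129H as a catalytic defect with folding preserved, and S287T as reference-like in both assays.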